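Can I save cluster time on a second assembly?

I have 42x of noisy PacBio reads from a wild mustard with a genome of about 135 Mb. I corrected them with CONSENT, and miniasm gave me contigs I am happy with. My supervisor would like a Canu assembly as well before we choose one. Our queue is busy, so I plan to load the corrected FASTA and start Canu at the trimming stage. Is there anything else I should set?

Starting at trimming means CONSENT replaces Canu's own correction. At your genome size, that can cut NGA50 roughly ten- to thirtyfold and lose about a third of the assembly, even though miniasm handles the same file well. Give Canu the raw reads. A small or simulated pilot can hide the damage or pick the wrong winner.

Also try miniasm on raw reads followed by polishing, since correcting first can fragment its assemblies too. Evidence from real data is thin, so compare contiguity, base accuracy and total length on your own full dataset.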